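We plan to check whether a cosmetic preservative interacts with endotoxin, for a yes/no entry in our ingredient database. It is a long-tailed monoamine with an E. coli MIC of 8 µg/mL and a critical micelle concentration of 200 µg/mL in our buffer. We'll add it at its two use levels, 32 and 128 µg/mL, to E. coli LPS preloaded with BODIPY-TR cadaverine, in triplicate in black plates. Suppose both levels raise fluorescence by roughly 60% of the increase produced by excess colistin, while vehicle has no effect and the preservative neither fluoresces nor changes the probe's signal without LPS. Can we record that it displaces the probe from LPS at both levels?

BODIPY-TR cadaverine is quenched when it binds the lipid A region of LPS and brightens when released. A long-tailed amine, in its protonated form, has both the charge and the hydrophobic chain to compete for that region, so displacement is a chemically reasonable explanation for the increase.

The main alternative for an amphiphile is that its own micelles take up the probe and change its fluorescence. Both use levels are below the critical micelle concentration measured in your buffer, however, and the preservative does not alter the probe's signal without LPS. Its lack of fluorescence and the flat vehicle control dispose of the other straightforward optical and solvent artefacts. Both levels exceed the MIC, but that is irrelevant here because there are no cells to kill or lyse.

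The preservative could insert into LPS aggregates and reorganize them below its own critical micelle concentration. That might contribute to probe release, but it would itself be an interaction with endotoxin, so it would not reverse your yes/no entry. It would matter if you were claiming a particular binding site or an affinity.

Similar responses across a fourfold concentration range are also no cause for alarm. The effect may already have levelled off at 32 µg/mL, and a monoamine need not reach the same maximum as polycationic colistin. Two points cannot establish potency, but an increase of 60% of the positive control is a substantial response, assuming ordinary agreement among triplicates.

There is little risk of a false positive for the claim you want to make. Go ahead as planned and, given those results, record that the preservative displaces BODIPY-TR cadaverine from E. coli LPS at both 32 and 128 µg/mL in your buffer.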